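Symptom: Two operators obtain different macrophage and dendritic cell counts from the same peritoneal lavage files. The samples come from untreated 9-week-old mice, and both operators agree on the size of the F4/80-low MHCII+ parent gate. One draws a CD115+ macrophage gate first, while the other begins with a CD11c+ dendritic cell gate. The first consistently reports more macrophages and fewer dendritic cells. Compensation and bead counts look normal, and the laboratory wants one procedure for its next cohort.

Cause: The operators are assigning CD115+ CD11c+ cells to opposite categories. Neither is right, because this subset contains both monocyte-derived macrophages and apparent conventional dendritic cells (cDCs). CD64 cannot settle the matter, and CD206 leaves overlap. Divide the subset using intracellular RELMα.

Remedy:

1. Keep fresh cells cold to protect CD115. Stain for viability, CD45, lineage (CD3, CD19, Ly6G, Siglec-F), Ly6C, CD11b, F4/80, MHCII, CD11c and CD115.
2. Fix, permeabilize and stain for RELMα. Carry a fluorescence-minus-one control through the same treatment to set the boundary.
3. Select live CD45+ lineage-negative singlets. Exclude Ly6C+ MHCII− monocytes and F4/80-high macrophages, some of which make RELMα.
4. Display the F4/80-low MHCII+ cells as CD115 against CD11c.
5. Score CD115− CD11c+ cells as cDCs, keeping the few that lack CD11b. Score CD115+ CD11c− cells as macrophages whatever their RELMα level.
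6. Count the double positives (D) and measure their RELMα+ fraction (p) in every mouse. Add pD to the macrophages and (1 − p)D to the cDCs. The second quantity estimates how many cells the CD115-first approach misplaces.
7. Verify that monocytes and CD115− cDCs are essentially RELMα-negative, and that the CD115+ CD11c− gate shows positive staining.
8. Examine Ly6C on RELMα− double positives. Regard positive events as probably monocyte-derived.
9. List any CD115− CD11c− remainder, which can signal CD115 loss or contaminating cells.

If RELMα is poorly resolved, or absent as in the existing files, give bounds by allocating all of D to one lineage and then the other.

Limitations: Support for this procedure is narrow, and the RELMα− fraction may not be pure cDCs. Type 2 cytokines raise RELMα and inflammation recruits monocytes without it, so recheck CCR2 or Flt3L dependence after treatments or in other tissues. The fixation step rules out live sorting.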